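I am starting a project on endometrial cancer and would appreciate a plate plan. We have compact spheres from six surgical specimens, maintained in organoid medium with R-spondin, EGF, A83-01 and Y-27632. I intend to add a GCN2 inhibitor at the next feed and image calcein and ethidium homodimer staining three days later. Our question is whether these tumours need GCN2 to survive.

Dosing at a routine feed risks false resistance, because Y-27632 can keep GCN2-inhibited cores alive. That rests on slim evidence in colon cancer, with mixed experience elsewhere, so test it in your tissue.

Rinse each culture and divide it between medium containing and lacking Y-27632. Give each half inhibitor or vehicle, checking that removal itself is harmless. On day three, drug-dependent core death only without Y-27632 signals interference.

Include responsive TP53 wild-type colon spheroids, as cells lacking functional TP53 may escape. Compact spheres need no added starvation. Validate the compound by loss of starvation-induced ATF4, since survival under glutamine restriction can shift either way.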